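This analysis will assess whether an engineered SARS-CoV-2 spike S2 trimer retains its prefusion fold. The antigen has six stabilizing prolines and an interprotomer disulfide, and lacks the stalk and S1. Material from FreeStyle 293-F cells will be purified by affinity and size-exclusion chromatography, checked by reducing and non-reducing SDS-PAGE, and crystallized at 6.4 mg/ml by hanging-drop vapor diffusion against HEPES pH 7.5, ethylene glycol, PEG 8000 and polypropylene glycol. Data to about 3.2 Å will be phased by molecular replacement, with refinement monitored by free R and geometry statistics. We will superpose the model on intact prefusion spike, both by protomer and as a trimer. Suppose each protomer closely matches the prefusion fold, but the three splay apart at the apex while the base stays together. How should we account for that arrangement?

In intact spike, S1 caps the S2 apex and helps hold its central helices together. The prolines hinder refolding within each protomer, and the disulfide tethers neighbors at one position, but neither replaces that cap. Removing S1 therefore lets the protomers tilt outward while keeping their fold.

Could crystal contacts have forced the opening? Lattice contacts are generally weak and tend to select among shapes a protein can already reach. Prying open a firmly closed trimer while leaving each protomer intact is much less likely than trapping an apex that has lost its restraint. Packing may set the exact angle, but it would not explain away the prefusion fold, and shifts of whole helices are readily seen at 3.2 Å.

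We will therefore interpret the structure as a prefusion-stabilized trimer with a flexible apex, opened by largely rigid-body movement in the absence of S1. We will report the protomer RMSD and apex separation relative to intact spike, presenting the model as one accessible conformation without assigning its frequency in solution.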